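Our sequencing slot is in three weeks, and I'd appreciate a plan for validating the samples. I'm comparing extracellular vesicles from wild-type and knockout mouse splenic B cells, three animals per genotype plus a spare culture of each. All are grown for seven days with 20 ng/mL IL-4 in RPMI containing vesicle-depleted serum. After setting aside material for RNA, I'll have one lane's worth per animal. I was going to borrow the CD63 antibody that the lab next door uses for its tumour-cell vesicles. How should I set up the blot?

Borrow an anti-mouse CD9 antibody instead. Vesicles from B cells given just IL-4 for a week dependably show CD9, while CD63 and CD81 often escape detection. Strong CD81 comes with LPS, and strong CD63 with LPS plus IL-4, so your current plan could fail all six samples needlessly.

1. Use the spare cultures to confirm CD9 in both genotypes. The supporting evidence is slim, and your knockout could behave differently.
2. Spin cultures and cell-free medium at 250 × g (5 minutes), 2,000 × g (15 minutes) and 10,000 × g (30 minutes), then pellet at 118,000 × g (70 minutes). Even depleted serum may contribute CD9.
3. Load about 10 µg in non-reducing SDS buffer next to lysate, and verify loading by Ponceau.
4. Split the membrane at roughly 50 kDa, probing for CD9 beneath and calnexin above.
5. Submit samples with CD9 clearly exceeding the medium control and calnexin detectable only in the lysate. Should CD9 be missing, run a known positive before dropping that animal.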